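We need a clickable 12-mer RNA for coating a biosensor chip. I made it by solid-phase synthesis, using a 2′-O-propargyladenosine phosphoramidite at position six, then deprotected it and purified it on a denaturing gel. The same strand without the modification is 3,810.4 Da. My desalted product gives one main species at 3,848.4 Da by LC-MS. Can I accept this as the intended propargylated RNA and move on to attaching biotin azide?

Your propargyl group sits on the ribose 2′ oxygen, a position fixed by the building block, so the ordinary reading of the spectrum applies. The difference is 3,848.4 − 3,810.4 = 38.0 Da, as expected for one propargyl group. You can accept the batch.

Gel purification changes the expected mass when propargyl is attached to N3 of adenosine. Alkylation there activates the base towards ring opening by water and subsequent loss of a formyl group, turning a crude +38 Da product into a purified +28 Da one. A 2′-O-propargyl ether does not activate the adenine ring, and it is stable through normal deprotection and electrophoresis. You have no reason to search for ring-opened products or to digest the strand.

Go ahead with your standard copper-catalysed click reaction, then remove the excess biotin azide and copper. The cycloaddition loses no atoms, so the conjugate should weigh 3,848.4 Da plus the full molecular weight of your azide. Confirm conversion by LC-MS or a gel shift, and then load the chip.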